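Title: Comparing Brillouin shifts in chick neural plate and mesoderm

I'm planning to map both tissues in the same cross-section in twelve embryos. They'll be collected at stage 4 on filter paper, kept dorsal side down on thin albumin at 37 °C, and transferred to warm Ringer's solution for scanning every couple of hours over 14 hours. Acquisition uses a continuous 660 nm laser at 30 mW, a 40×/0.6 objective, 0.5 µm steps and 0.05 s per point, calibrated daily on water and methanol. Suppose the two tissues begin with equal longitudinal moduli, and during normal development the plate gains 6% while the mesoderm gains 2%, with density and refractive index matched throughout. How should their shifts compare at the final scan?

Let's put the relation on the board first. With density and refractive index matched, the shift scales as the square root of the longitudinal modulus. A 6% gain therefore raises the shift by about 3%, and a 2% gain by about 1%. Starting from roughly 6.2 GHz at 660 nm, we are looking for a gap of around 120 MHz.

Now we ask what else differs. Our standards needn't share the embryo's temperature, and the instrument can drift after calibration. But both tissues sit in one section and one bath, so a scale error largely cancels in their ratio. Temperature moves the shift of watery material by roughly 5 to 10 MHz per degree, so we would need a difference of over ten degrees between neighbouring tissues to erase the gap, which is implausible.

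Could culture or light affect the plate selectively? That wouldn't cancel, and it would need to be comparable to the four-point difference in modulus gain to overturn our answer. However, filter-paper culture maintains tissue tension and routinely supports neurulation over this period. These unpigmented tissues absorb very little at 660 nm, so 30 mW should give local heating of roughly a degree or less, with brief dwells and little photochemistry. Normal folding and somite formation would be sufficient reassurance.

At the final scan, we should see the neural plate's shift about 1.9% above the mesoderm's, roughly 6.38 against 6.26 GHz from our assumed start. That gap is comfortably resolvable with a typical precision of around 10 MHz.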